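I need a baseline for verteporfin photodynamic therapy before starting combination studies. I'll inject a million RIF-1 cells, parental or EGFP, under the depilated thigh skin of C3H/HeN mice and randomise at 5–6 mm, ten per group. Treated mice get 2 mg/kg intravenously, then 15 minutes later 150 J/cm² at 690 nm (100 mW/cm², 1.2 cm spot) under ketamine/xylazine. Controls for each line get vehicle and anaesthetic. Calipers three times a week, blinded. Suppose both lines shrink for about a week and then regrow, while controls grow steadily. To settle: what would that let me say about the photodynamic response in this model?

The controls get no light, so could 25 minutes of laser exposure slow the tumours by itself? That would need substantial heating or another absorber. At 690 nm, haemoglobin absorbs weakly, and 100 mW/cm² is below the roughly 150–200 mW/cm² where heating usually becomes a concern. I'd expect a few degrees of warming at most, in mice already cooled by anaesthesia, which would not cause a week of shrinkage. EGFP absorbs near 488 nm and essentially not at all at 690 nm, and the parental tumours shrink too. Verteporfin in the dark should do little at this dose.

I could therefore say that this regimen produces a real but non-curative photodynamic response in both lines. With a 15-minute interval, much of the drug is still circulating, so vascular damage is probably the main mechanism, although calipers cannot establish that. I'll report growth delay against each line's own control, using time to a preset volume. Regression followed by regrowth is a useful baseline, because it leaves room for a combination to lengthen the delay or produce cures.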